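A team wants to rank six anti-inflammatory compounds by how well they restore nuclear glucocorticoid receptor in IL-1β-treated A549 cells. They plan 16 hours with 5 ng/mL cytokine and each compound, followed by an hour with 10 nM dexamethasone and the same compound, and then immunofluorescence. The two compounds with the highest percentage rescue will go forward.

**1. How is rescue calculated?**

Using nuclear intensities after steroid, it is 100 × (cytokine with compound − cytokine without compound) / (steroid only − cytokine without compound).

**2. Why would this plan give unreliable ranks?**

The final hour lacks IL-1β, so there will be no clear deficit to rescue. With the denominator near zero, noise can dominate the ranking.

**3. What should change?**

Keeping the cytokine present after pretreatment produces a deficit of about 30%. The team should add 5 ng/mL IL-1β with the dexamethasone in every pretreated well, change all media identically, and rank the compounds against that deficit.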